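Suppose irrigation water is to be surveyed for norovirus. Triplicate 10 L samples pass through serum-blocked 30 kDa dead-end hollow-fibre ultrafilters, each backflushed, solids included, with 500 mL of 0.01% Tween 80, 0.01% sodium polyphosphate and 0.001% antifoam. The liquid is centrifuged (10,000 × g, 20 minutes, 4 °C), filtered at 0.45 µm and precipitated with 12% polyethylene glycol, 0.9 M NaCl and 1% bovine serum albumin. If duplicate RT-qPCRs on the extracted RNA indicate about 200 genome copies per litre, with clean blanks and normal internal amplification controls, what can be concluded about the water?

Following the virus through your method, the 30 kDa ultrafilter should retain both free and particle-bound norovirus, and the backflush recovers both, though incompletely. The trouble comes at clarification. Free virions stay suspended at 10,000 × g, but those attached to clay, organic matter or faecal particles go into the pellet. The 0.45 µm membrane then removes more particles and may adsorb some free virus. Only what passes through reaches precipitation and extraction.

That loss could be large. Norovirus readily associates with solids, and dilute Tween and polyphosphate cannot be relied on to release it all. Losing half would mean a twofold underestimate, and severalfold is plausible in turbid water. Your blanks check contamination and your amplification controls check inhibition, but neither sees discarded virus.

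You can conclude that norovirus RNA is present, with about 200 copies per litre recovered from the clarified fraction. Treat that as a lower bound, since the water probably contains more, and it does not establish infectivity. To estimate the total, extract the pellet and membrane too, and add a process control such as murine norovirus to the original water, remembering that a fresh spike may bind solids less than native virus does.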